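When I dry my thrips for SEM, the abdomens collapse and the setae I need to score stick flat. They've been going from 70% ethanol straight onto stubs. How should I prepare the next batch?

Dehydrate them completely, then use critical point drying or hexamethyldisilazane (HMDS) before mounting. As 70% ethanol evaporates, the remaining liquid gets more watery, and its surface tension crushes the soft abdomen and pulls the setae down.

Take the thrips through 80%, 90% and 95% ethanol for 10 to 15 minutes each, followed by three changes of fresh absolute ethanol. Keep them in one vial and pipette off the liquid, always leaving them covered, since even brief drying can undo the work. If they are dirty, rinse them gently in 70% first, and avoid sonication, which can break off setae.

If you have a critical point dryer, load them under ethanol into microporous capsules so they can't wash away. Allow about six to ten carbon dioxide exchanges with soaks between them, until no ethanol comes through, and vent slowly over 15 to 20 minutes or more.

Otherwise, HMDS usually works well. After absolute ethanol, give them 15 minutes in equal parts ethanol and HMDS, then two 15-minute changes of pure HMDS. Draw off most of it and let the rest evaporate overnight in a loosely covered dish. Do all of this in a fume hood, because HMDS is flammable and toxic and releases ammonia.

Move the dry specimens onto carbon tabs with an eyelash, placing some dorsal side up and some ventral, since they are too brittle to reposition. Sputter with about 10 to 15 nm of gold or gold-palladium, rotating and tilting if possible, and start imaging at about 5 kV. Store the stubs in a desiccator.

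Try five or so expendable specimens first, choosing ones that still look plump in ethanol, as drying won't restore shrivelled material. If abdomens still collapse, double the step times and prick the side with a minuten pin, away from anything you score, to improve fluid exchange. Should the setae remain hard to read, cleared slide mounts under phase contrast or DIC are a dependable way to score them.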